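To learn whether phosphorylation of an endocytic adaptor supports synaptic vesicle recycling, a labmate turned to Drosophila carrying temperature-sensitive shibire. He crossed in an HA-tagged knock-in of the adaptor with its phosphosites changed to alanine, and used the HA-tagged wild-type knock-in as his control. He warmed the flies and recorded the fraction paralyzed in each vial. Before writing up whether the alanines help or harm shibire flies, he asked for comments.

The assay suits the question, but these crosses describe a protein altered in two ways. His control shows what HA does to the normal adaptor. It cannot show what HA does to an adaptor that has lost its phosphosites, and such a joint effect can be strong enough to invert a conclusion. The yeast allele net1-6cdk, for instance, is a suppressor of mitotic exit network mutants when untagged and reportedly an enhancer when it ends in TEV-9Myc. Scoring more vials would not settle the matter, so I recommend the following.

First, and most importantly, he should remake the allele without HA. He can amplify the mutated region from his stock, omit the tag, and introduce it at the endogenous locus by scarless editing in the control background.

Second, he should sequence the gene throughout, checking that every substitution arrived and that the protein ends at its own stop codon.

Third, he should cross the new allele into shibire at a permissive temperature, follow it molecularly, and establish several independent lines. Siblings carrying shibire alone must still paralyze as expected, since background modifiers could confuse the reading.

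Fourth, he should test doubles beside both single mutants, below and above the usual paralysis threshold. The cooler conditions expose enhancement, and the warmer ones expose suppression. Removing the upstream kinase is no shortcut, because it probably has other targets.

Fifth, he should confirm the phosphorylation defect and assay vesicle recycling directly, as paralysis is an indirect readout. Even clear suppression would not establish that phosphorylation restrains recycling, because alanines can disturb other things.

His original answer may survive. The yeast case is one allele, with an unknown mechanism and some unpublished support, and it is no reason to abandon HA for staining. Running normal and mutant adaptors side by side, each with and without HA, will tell him whether the tag contributed.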